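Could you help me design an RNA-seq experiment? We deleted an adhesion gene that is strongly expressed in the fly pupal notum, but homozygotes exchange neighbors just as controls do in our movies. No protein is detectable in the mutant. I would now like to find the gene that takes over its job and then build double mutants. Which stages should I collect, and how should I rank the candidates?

Hold off on sequencing, because there may be no substitute to find. Junction fate can depend on relative adhesion, and deleting a protein everywhere can preserve the balance without any other gene responding.

First make small, marked FLP/FRT clones of your deletion. Genotype each exchanging quartet and the cells around it, since the protein may work at the group's edge. Separate quartets according to whether mutant cells lose contact, gain contact or surround them, and whether one or both of a pair are mutant. Keep those classes apart, or unaffected arrangements will mask the sensitive ones.

When wild-type exchanges have ended, calculate the fraction in each class that kept the old junction, stalled at a four-way vertex or sorted abnormally. Compare it with wild-type quartets in the same notum and with your homozygotes.

If mixed quartets fail, pursue the protein's localization and binding partner first. That would show sensitivity to an imposed difference, though not that natural differences drive exchange. If well-sampled classes are all normal, redundancy and dispensability both remain possible, and sequencing becomes more reasonable.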